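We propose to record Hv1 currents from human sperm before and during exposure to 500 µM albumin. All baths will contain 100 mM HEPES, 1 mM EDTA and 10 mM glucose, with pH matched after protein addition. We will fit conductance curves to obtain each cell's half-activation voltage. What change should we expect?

Reviewers will ask whether albumin alters the bath pH, but the strong buffer and final matching answer that.

I looked harder at whether the baseline is already stimulated, since a reference that behaves like the test substance cancels part of its effect. In worm embryos, for instance, the supposedly passive tracer dextran gathers around the division spindle, so dividing by its signal can erase real protein enrichment. The candidate here is EDTA. In HEK293T cells, chelator alone moves Hv1 activation by about −40 mV and can conceal albumin's action entirely, which is why activator screens in those cells should omit it.

For that to happen, the chelator must take up most of the available response. In human sperm it does not: EDTA moves activation by only about −10 mV, and albumin still works in its presence. Expect a clear further shift of about −30 mV, with more current at moderate depolarizations, and report it as the shift in EDTA, since albumin gives about −50 mV without chelator. I recommend running the experiment as written.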